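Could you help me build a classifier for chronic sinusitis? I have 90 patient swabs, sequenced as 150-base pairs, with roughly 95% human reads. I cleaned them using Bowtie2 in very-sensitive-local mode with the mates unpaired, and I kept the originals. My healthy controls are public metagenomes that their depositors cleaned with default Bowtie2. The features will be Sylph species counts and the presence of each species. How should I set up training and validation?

Reprocess the reads before training, because diagnosis currently coincides with filter stringency. Your settings can remove about two-thirds of detected species, so a classifier could learn the pipeline and still cross-validate beautifully. An abundance ordination may give no warning, since mostly rare species vanish.

1. Apply the depositors' cleanup to your originals so that both groups share a starting point.
2. From there, make two T2T-CHM13 versions of every sample, one default end-to-end and one `--very-sensitive-local` with unpaired mates. Require both mates to survive. Include the controls, since previously cleaned reads can still lose species.
3. Run Sylph identically and compute 1 − (sensitive count / default count) per sample. The expected size has limited support, so rely on your own figure.
4. Flag consistently depleted species, modelling filter as a fixed effect and sample as a random effect. These could be real organisms or human-derived false calls.
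5. Train and validate within each version, using identical folds. Report both, and trust only the predictors that hold under each.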